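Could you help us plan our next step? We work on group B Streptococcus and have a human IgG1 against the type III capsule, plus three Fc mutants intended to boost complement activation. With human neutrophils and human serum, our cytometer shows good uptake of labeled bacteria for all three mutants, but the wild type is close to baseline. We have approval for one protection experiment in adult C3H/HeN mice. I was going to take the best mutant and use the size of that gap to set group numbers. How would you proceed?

Repeat the screen with 2.5% C3H/HeN serum before you choose a mutant or set group numbers. Your wild type could be nearly silent in human serum yet promote uptake with mouse complement and protect your animals. An experiment sized on the human gap might then miss a real but modest benefit.

1. Keep your human neutrophils. This little mouse serum can support them, so use more only if a positive control scarcely beats background. Run 2.5% pooled, IgG/IgM-depleted human serum on the same day.

2. Verify that all four antibodies bind equally, then prepare twofold series starting near 8 µg/mL.

3. Give each serum a complete set of controls: no antibody, an unrelated IgG1, and every candidate with serum held at 56°C for 30 minutes. Complement-dependent uptake should disappear with heating. Heated human serum cannot serve as the mouse control.

4. Coat fluorescent bacteria, ideally your challenge isolate, with antibody and serum for 20 minutes at 37°C. Add neutrophils at one per ten bacteria, shake for 30 minutes, and fix. Use confocal microscopy to confirm ingestion.

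5. Plot raw mean neutrophil fluorescence for each serum, so that any change in the wild type stays visible. At a shared uptake level, advantage equals wild-type concentration divided by mutant concentration. If the wild type never reaches that level, use its highest tested concentration and report a lower bound.

6. Pick from the mouse curves, preferring a mutant that also works in human serum, and confirm it in 5% normal human serum. If its advantage contracts in mouse serum, allow more animals for a smaller effect.

7. Give the wild type at the mutant's dose and about threefold above it. Record bacteremia and survival, analyzing males and females separately.

This advice rests on a single pneumococcal antibody and its variants, so your paired curves will show whether it carries over. They cannot establish a protective dose, and your mutant may still come out ahead.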